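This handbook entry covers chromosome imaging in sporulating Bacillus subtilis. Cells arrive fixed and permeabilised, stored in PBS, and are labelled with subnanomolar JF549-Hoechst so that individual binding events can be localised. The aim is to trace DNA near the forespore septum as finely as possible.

1. Replace PBS with fresh 100 mM Tris, 100 mM cysteamine (MEA) and 10 mM NaCl, adjusted last to pH 8.0. The probe needs no switching buffer, but this recipe brightens it, improving precision.
2. Do not omit MEA for fear of dark states, because binding times should stay similar.
3. Image the same cells in both buffers at identical settings, washing three times between them, because the gain is established only in fixed E. coli. Keep the recipe if unmerged photon counts and precision improve without events shortening.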